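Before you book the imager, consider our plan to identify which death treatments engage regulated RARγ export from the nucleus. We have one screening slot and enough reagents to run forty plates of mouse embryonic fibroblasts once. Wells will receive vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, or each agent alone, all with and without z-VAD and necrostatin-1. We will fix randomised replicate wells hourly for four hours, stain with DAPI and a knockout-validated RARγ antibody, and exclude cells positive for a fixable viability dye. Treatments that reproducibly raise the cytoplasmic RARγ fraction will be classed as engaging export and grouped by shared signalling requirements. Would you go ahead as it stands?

I need to work out whether a higher cytoplasmic fraction can be read as export. Knockout validation largely settles antibody specificity, randomisation handles plate position, and the single-agent wells show me what cycloheximide alone does to RARγ turnover. Hourly sampling seems adequate to catch sustained redistribution.

But these treatments also change the nucleus that is holding the protein in. During apoptosis, caspases cleave nuclear pore proteins and lamins, and soluble nuclear proteins can leak out while the plasma membrane is still intact. The viability dye reports only on the plasma membrane, so those cells stay in my analysis. I would be comparing intact nuclei in vehicle wells with potentially leaky nuclei in treated wells, and leakage could be perfectly reproducible.

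Do the inhibitors rescue the interpretation? If z-VAD abolishes the shift, it might have blocked an export signal or simply preserved the pores. It can also divert these cells into necroptosis, where I cannot assume the nuclear barrier stays sound either. Necrostatin-1 would then suppress both RIPK1 signalling and the resulting damage. My groups with shared signalling requirements could merely reproduce the known death pathways. An early shift would be suggestive, but cells die asynchronously, and normal DAPI morphology does not establish that a nucleus is sealed.

With only one run, I need the distinction built into the plates, since I cannot recover it from these three stains afterwards.

I would not go ahead as it stands, because the risk of scoring leakage as export is high. I would use the remaining channel for a soluble nuclear protein that does not normally shuttle, counting RARγ shifts only in cells that retain it. I would also reassign some replicate wells to leptomycin B. A shift that occurs with the marker retained and is blocked by leptomycin B would justify calling it CRM1-dependent export.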